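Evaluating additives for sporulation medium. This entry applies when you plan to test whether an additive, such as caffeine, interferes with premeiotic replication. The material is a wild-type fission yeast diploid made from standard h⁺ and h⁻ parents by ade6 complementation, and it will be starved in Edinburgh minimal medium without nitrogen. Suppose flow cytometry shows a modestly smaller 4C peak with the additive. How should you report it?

Reporting "partial inhibition of replication" could count cells that never entered meiosis as blocked. In minimal sporulation liquid, ade6 diploids can include cells that mate or fail to express both mating types, probably through mat1 instability. In Edinburgh medium, treat this as a risk to check.

1. Starve several independent isolates in your medium for 24 hours, and score about 200 cells each for mating and sporulation. Inspect treated cultures too, because a histogram cannot tell fused pairs from replicated cells.
2. If nearly all untreated cells sporulate without mating, keep the strain for routine work. Otherwise, add fluorescent map3 and mam1 promoter reporters and gate on small, double-positive cells to distinguish arrest from replication.
3. For a partial effect, mate nonswitching H1Δ17 parents with different antibiotic markers linked to their mat1 alleles, and select on both drugs. Keep both features, since selection may contribute to the greater uniformity.
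4. Repeat the test with these diploids, confirming meiosis by microscopy because your medium differs.

Report partial inhibition only if it persists among cells that are entering meiosis.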